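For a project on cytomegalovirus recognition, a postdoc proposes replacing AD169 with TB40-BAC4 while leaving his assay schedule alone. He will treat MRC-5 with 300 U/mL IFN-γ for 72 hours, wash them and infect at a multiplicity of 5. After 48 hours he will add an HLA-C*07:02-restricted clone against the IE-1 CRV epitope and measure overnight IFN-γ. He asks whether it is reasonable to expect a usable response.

It is, and the plan can stand. This change of strain can cause trouble for HLA-A*02:01-restricted T cells. Clones against pp65 NLV can respond to AD169 yet give only background when first added 48 hours after TB40-BAC4 infection. Laboratories differ on pp65 recognition, so anyone using that readout should pilot it with their own materials.

His clone, however, sees IE-1 CRV on HLA-C*07:02. MRC-5 cells carry that allotype, and after the pretreatment he specifies, recognition of TB40-BAC4-infected cells is unimpaired at 48 hours. He has no reason to add a second schedule or search for other effectors.

The work should proceed in the ordinary way.

1. Seed enough MRC-5 from one culture for replicate infected, uninfected and peptide-loaded wells.
2. Treat all of them with 300 U/mL IFN-γ for 72 hours. This step should stay, because it lifts the response from merely detectable to full strength.
3. Wash thoroughly so that the added cytokine does not carry into the measurement.
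4. Infect the test wells with TB40-BAC4 at a multiplicity of 5, and give the control wells the same medium changes without virus.
5. Shortly before the 48-hour mark, load the positive control wells with CRV peptide and wash off the excess.
6. At 48 hours, add equal numbers of the clone to infected, uninfected and peptide-loaded wells. Leave some pretreated targets without T cells to reveal any residual cytokine, and include T cells alone.
7. Incubate overnight, collect the supernatants and measure IFN-γ against a standard curve.
8. Compare infected with uninfected wells, using the peptide wells to confirm that the clone was functional that day.

A clear rise over uninfected targets can be read as recognition of the infected fibroblasts. He should switch to TB40-BAC4 and run the assay on his existing schedule.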